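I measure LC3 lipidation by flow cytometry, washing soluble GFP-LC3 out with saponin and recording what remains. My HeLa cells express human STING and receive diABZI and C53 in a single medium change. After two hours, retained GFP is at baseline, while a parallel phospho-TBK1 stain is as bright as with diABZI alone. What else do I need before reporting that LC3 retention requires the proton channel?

You need to see where STING is. Given alongside agonist, C53 can strand it in pre-Golgi puncta where TBK1 still becomes phosphorylated, so failed transport could produce both cytometry signals. This has not held in every lab, so examine your own cells.

Image a diABZI time course with STING and Golgin97 staining. Repeat the cytometry, adding C53 when Golgi overlap peaks but LC3 puncta are still absent. Use matched confocal coverslips to verify that STING enters and leaves the Golgi. If retention still disappears, you have pharmacological support for channel dependence.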